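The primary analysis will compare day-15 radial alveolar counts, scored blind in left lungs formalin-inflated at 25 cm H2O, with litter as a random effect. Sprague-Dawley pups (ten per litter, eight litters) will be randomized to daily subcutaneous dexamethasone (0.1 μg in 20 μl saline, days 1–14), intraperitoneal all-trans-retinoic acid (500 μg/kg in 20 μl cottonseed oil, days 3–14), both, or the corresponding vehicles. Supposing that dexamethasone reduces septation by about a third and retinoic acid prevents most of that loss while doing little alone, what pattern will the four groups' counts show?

Your treatment window covers the main period of rat septation, roughly days 4–14, so a day-15 count is well placed to register both the loss and its prevention. Radial counts reflect the number of airspaces between a respiratory bronchiole and the edge of the acinus, and they should fall when fewer septa form.

One thing to weigh is whether the injections themselves shift your baseline. Daily handling can raise endogenous corticosterone, and intraperitoneal oil can irritate. To obscure your result, though, the vehicles would need to suppress septation by a good part of what dexamethasone does. These are small volumes, pups of this age have a blunted adrenal stress response, and cottonseed oil supplies no meaningful retinoid dose. With the corresponding vehicles given across groups, any small effect is also shared, so it should not alter your comparisons.

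The other concern is that dexamethasone can slow growth and change lung compliance, so lungs fixed at the same pressure may reach different volumes. That matters for measurements of airspace size, but much less for radial counts, because stretching an acinus does not change how many walls cross it. Inflation at 25 cm H2O should open the airspaces adequately, and residual differences are unlikely to mimic or hide a loss of a third.

You should therefore see vehicle and retinoic acid alone at about the same high level, dexamethasone alone clearly lowest, and the combination close to, but a little below, control. Setting vehicle to 100, rough values would be 100–105 for retinoic acid, 65–75 for dexamethasone and 90–95 for both. The percentage fall need not match the septation deficit exactly, since the count also includes walls that existed before septation. In your mixed model, this should appear as a positive interaction, with retinoic acid raising counts substantially in dexamethasone-treated pups and barely at all in the others.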